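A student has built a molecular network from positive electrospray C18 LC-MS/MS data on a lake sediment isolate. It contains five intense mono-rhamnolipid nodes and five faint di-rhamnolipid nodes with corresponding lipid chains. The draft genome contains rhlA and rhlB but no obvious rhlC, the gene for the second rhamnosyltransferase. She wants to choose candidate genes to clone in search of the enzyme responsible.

Electrospray spectra can contain ions heavier than the molecules injected. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably when rhamnose freed in the source attaches to intact molecules.

**1. Does the network justify looking for a new enzyme?**

It does not yet do so. Ions made in the source have the right formula, lose sugar in MS/MS and can join a network. Her ten nodes might represent only five compounds, none needing a second transferase. Assuming that the heavier ions are parents would make matters worse by dismissing those five as fragments.

**2. What should she do before cloning?**

She should first pair ions with identical chains that differ by 146.0579 Da and overlay their chromatograms. Both count only if each has its own peak, with the di-rhamnolipid normally earlier. A faint heavy ion found only under a dominant mono peak, matching its apex and shape, is provisionally assigned to the mono compound. Repetition across the pairs and in a second separation strengthens that reading.

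Next she should test the direction, since sugar loss also occurs. She can compare retention with mono and di standards, which her gradient must resolve, and see whether pure mono standard at a similar concentration generates the heavy ion. Alternatively, she can purify the peak for HSQC, where one rhamnose gives one anomeric correlation near 4.6–4.8 and 99–100 ppm. Dilution should preferentially weaken an ion formed from two molecules, but is only supportive. Lowering the cone voltage is ambiguous.

**3. What can she then conclude?**

She should assign chains from each accepted compound's MS/MS, where losing 170.131 Da indicates a terminal saturated C10 and the other chain follows by difference. Assignments remain putative without standards or NMR, and coeluting partners are listed as probable artifacts. If no di-rhamnolipid survives, these data give no reason to clone. They would not prove the isolate incapable of making one, and sugar addition is thinly documented, so her own controls matter.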